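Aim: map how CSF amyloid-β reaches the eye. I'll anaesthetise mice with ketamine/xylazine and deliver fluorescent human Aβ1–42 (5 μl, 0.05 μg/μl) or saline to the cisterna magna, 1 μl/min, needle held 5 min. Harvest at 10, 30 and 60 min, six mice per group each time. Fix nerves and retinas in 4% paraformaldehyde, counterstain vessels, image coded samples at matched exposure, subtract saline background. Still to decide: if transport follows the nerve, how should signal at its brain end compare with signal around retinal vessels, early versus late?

Cisternal tracing was developed mainly for the brain, so I first ask whether this tissue offers the same continuous fluid spaces. The optic nerve does have a subarachnoid sleeve connected to cranial CSF. That sleeve ends behind the globe, however, so reaching retinal vessels requires passage through the nerve head, against intraocular pressure. I would expect this to delay and weaken retinal labelling, especially with a sticky peptide, which reinforces a gradient from brain to eye.

I also wonder whether peptide could drain into blood and reach the retina that way. The dose is only 0.25 μg, so even complete transfer into roughly 2 ml of blood would dilute the injectate about 400-fold, before clearance and the blood-retinal barrier. That is unlikely to rival labelling along the nerve.

Finally, brain tracing relies on signal comfortably exceeding background, whereas retina is autofluorescent and differs optically from nerve. Saline subtraction for each region should handle the background, though faint retinal signal may be missed. I would compare each site's time course rather than treat brightness ratios as concentrations.

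If transport follows the nerve, I expect clear signal at its brain end by 10 minutes, mainly in the sheath and perivascular spaces, with little or none around retinal vessels. At 30 to 60 minutes, signal should extend towards the eye, with any retinal labelling appearing first near the disc. The brain end should plateau or decline while probably remaining brighter, so the retina-to-nerve ratio should rise with time.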